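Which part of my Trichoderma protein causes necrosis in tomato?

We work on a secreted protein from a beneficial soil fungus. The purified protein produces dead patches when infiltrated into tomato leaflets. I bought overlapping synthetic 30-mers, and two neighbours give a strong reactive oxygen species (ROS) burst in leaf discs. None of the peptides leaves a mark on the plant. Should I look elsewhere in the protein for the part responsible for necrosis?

Best answer: Stay with the region those two peptides share, and retest it attached to a carrier. A free peptide can trigger ROS without visible death even though the same segment kills as a purified fusion.

Express the shared core, the core with four native residues on each side, and stepwise truncations in E. coli behind an N-terminal His tag and maltose-binding protein (MBP). Purify them on nickel resin and leave the carrier on. Titrate the full-length protein, then infiltrate all fusions at one molarity well above its half-maximal dose, such as 1 µM if that dose is in the tens of nanomolar.

Put identically purified MBP and the full-length fusion on every leaf. Score on days two to five in three independent experiments. Call a segment inactive at that dose only if its fusion is intact by mass and repeatedly resembles MBP while a longer fusion kills.

The evidence comes from one elicitor family, so compare your free and fused core directly in tomato. Keep using peptides for ROS.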